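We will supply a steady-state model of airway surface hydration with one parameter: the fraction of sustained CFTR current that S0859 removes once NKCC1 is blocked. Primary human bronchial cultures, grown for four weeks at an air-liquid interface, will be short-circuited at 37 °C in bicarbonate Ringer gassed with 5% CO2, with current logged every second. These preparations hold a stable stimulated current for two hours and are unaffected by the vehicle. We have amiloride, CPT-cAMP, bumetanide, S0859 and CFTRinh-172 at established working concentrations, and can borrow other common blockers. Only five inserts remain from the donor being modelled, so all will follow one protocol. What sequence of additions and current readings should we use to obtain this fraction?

The parameter is a ratio whose denominator is the CFTR current remaining after NKCC1 blockade. The clamp reports all net charge transfer, so sodium absorption, other anion channels, electrogenic proton secretion and electrode offset can contribute alongside CFTR. Amiloride removes the ENaC component, and a final CFTRinh-172 addition estimates what remains without CFTR. The baseline before stimulation would be a poorer zero because CFTR may already be active then.

Anything that lowers current during S0859 exposure will be credited to the drug. Rundown and solvent effects would ordinarily call for parallel controls, but these preparations are stable for two hours and ignore the vehicle, so I need not spend inserts on them. The tail of the bumetanide response matters more, because intracellular chloride takes time to settle. An early reading would inflate the apparent S0859 effect.

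Calcium-activated chloride current could distort the subtraction if S0859 also reduced it. With no calcium agonist and readings taken well after stimulation, it should be small, and borrowed chloride channel blockers could themselves disturb CFTR or bicarbonate transport. Steady proton or potassium currents cancel in the differences, while the apical proton-potassium pump is electroneutral. I see no strong reason to add another blocker.

S0859 is not perfectly selective for sodium-bicarbonate cotransport, and the electrodes cannot tell bicarbonate from chloride. That would matter if the result were labelled bicarbonate flux, but the model asks only for the fraction this compound removes.

I would equilibrate all five inserts, then add apical amiloride, CPT-cAMP, basolateral bumetanide, basolateral S0859 and apical CFTRinh-172 cumulatively, finishing within two hours of stimulation. I would average the last minute of the plateau after bumetanide, after S0859 and after CFTRinh-172, calling these B, S and Z. The fraction is (B − S)/(B − Z), calculated per insert and reported as a mean with its spread. My two precautions are to require several minutes of flat trace before each reading and to confirm that B − Z comfortably exceeds the noise. I am confident that this ordinary sequence suits the parameter, though its precision will depend on how much current bumetanide leaves.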